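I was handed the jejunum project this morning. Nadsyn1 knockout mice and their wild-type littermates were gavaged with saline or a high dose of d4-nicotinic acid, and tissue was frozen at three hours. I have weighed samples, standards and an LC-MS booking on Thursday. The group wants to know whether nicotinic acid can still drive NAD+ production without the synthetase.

My instinct is to integrate M+3, since redox cycling strips one deuterium from a retained ring. But does every route keep the ring? BST1 can replace the base on nicotinic acid riboside (NAR) with endogenous nicotinamide. The resulting nicotinamide riboside (NR) bypasses the synthetase and yields unlabeled NAD+. I could report a failure when the dose had worked.

So the saline animals are essential, and I need picomoles per milligram. I'll quantify M+0 through M+4, correct for natural abundance, and compute dosed minus saline means, with confidence intervals, for unlabeled, labeled and total NAD+ in each genotype. The total tells me whether the pool grew. A labeled gain in the littermates will show that the tracer behaved.

I'll add NAR, NR and nicotinamide isotopologues to Thursday's run. If M+0 accounts for a knockout gain while labeled NAR and unlabeled NR climb, I'll favor exchange. If those intermediates stay flat, I can't exclude reduced consumption. Labeled nicotinamide would warn me that exchange could also put label in.

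I won't claim BST1 is responsible without a double knockout.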